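An analyst watching nicotine readings fall over successive heated-tobacco sticks might assume that the instrument is settling down. More probably, condensate in the lines and filter is soaking up nicotine and releasing it slowly, so later readings understate the yield.

Imaging has a related trap. Indocyanine green in fine PTFE tubing can give a hollow photoacoustic image and a shifted spectrum, probably from dye clumping on the wall. In each, supposedly neutral hardware appears to retain the substance measured.

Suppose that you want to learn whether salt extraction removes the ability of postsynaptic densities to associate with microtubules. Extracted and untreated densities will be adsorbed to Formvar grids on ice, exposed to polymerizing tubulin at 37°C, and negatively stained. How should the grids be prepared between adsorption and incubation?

A small volume again meets a wide surface, where many slight attractions add up. The film is your tube wall, and microtubules lodged on it could make inactive densities appear to bind still.

You can coat this surface, but a coat applied only on ice can leave it sticky at 37°C. Block at both temperatures:

1. On ice, give 10 minutes in 10% goat serum with 1:100 protease inhibitors, then 3 minutes in 5% albumin.
2. Rinse in cold tubulin buffer.
3. Repeat the serum and inhibitors for 15 minutes at 37°C, and rinse before adding tubulin.
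4. Process a sample-free grid alongside, and score contacts only if it is nearly free of microtubules.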